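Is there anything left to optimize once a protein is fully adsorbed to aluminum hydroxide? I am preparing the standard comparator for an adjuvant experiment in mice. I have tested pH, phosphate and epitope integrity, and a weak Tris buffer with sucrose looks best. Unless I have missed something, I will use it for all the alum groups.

Check ionic strength, I = ½Σcz², using each ion's final concentration and charge. Yours is probably only a few millimolar. Such preparations can adsorb beautifully yet immunize poorly, exaggerating a competitor's advantage. Make a version with 140 mM final NaCl and recheck epitopes and binding, where 70–80% is acceptable. Select by antibody response over a hundredfold antigen range at fixed aluminum. Support for adding salt is limited to one antigen and mouse strain, so test both versions if possible. Otherwise, use the NaCl version, provided your protein stays soluble and mostly adsorbed.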